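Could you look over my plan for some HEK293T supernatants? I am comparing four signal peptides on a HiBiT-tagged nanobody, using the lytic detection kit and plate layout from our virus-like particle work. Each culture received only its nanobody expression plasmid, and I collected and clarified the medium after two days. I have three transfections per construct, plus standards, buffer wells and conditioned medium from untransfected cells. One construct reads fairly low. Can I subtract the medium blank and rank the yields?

Yes, that subtraction suits these samples. Conditioned medium becomes an incomplete blank when a harvest contains MMLV/VSV-G particles, which can read positive in the lytic assay without carrying a tag. Such harvests need matched untagged particles for comparison. Your cells received just the nanobody plasmid, with no Gag-Pol or VSV-G, so they are not making those particles and you have no need to prepare any.

Dilute the standard in conditioned medium so that its matrix matches the samples, and keep the proportion of medium equal across wells. Deduct the mean medium blank, interpolate the readings that lie in the linear range, and correct for dilution. Then rank the constructs by their mean concentrations, showing the spread across the three transfections.

For the low construct, apply the ordinary detection limit of the blank mean plus three standard deviations. If it clears that limit and falls within your standards, quantify it like the others. Bear in mind that the ranking describes yield in the medium, which reflects expression as well as secretion.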